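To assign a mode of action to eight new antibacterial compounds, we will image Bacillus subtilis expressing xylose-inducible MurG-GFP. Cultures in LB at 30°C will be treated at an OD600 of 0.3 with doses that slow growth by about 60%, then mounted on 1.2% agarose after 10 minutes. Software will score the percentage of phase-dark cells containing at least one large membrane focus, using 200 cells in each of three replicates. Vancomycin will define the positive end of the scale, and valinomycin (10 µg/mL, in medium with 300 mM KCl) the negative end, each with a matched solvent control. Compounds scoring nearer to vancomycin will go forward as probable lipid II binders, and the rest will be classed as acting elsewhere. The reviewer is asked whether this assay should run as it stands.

I need large MurG foci to distinguish lipid II binding from other injuries, so I first ask what else could make them. Too little xylose gives a dim signal and too much can cause aggregation, but solvent controls would expose that. Too little drug gives no response and too much causes lysis, but 60% growth inhibition for ten minutes, with scoring restricted to phase-dark cells, seems a sensible compromise. The cell numbers are adequate for a large difference.

Valinomycin troubles me more. With little external potassium it would not depolarize effectively, and might look reassuringly inactive. At 300 mM KCl it should collapse the membrane potential, which makes it a good depolarization control but a doubtful negative for this readout. MurG is a peripheral membrane protein that favors fluid lipid regions. In B. subtilis, depolarization disturbs MreB and can reorganize those regions within minutes, so MurG could gather into foci without any drug binding lipid II. Ten minutes is not safely ahead of that process, and depolarized cells can remain phase-dark.

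A matched solvent control would account for the salt but would not remove this effect. If valinomycin scores near vancomycin, my scale shrinks or even inverts. Simply replacing it with solvent would restore the range while risking that membrane-active compounds are called lipid II binders. I can't say that this overlap will occur, but all eight assignments depend on its absence.

I am fairly confident that the assay should not run as it stands. I would first image only vancomycin, valinomycin and their solvent controls under the exact proposed conditions, and proceed only if vancomycin clearly exceeds both its baseline and valinomycin. Any subsequent hit should also have its membrane potential measured before being called a probable lipid II binder.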